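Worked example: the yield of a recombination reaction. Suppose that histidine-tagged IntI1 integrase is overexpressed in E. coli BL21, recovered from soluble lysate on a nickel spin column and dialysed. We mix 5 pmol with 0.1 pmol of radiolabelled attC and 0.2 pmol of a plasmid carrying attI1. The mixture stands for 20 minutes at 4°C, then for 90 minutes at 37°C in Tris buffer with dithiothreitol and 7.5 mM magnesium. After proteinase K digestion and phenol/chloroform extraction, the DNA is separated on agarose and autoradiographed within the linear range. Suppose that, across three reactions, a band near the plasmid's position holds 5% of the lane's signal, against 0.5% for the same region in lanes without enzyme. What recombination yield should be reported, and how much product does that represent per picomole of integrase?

If this yield proved wrong despite clean controls, the likeliest hidden step would be purification, because lanes without enzyme also lack any E. coli proteins that accompany it. To explain the band, though, a contaminant would have to attach nearly a twentieth of the labelled attC to the plasmid in a form that survives proteinase K and phenol. Simple DNA binding would not survive, RecA needs ATP and substantial homology, and host ligase needs NAD and suitable ends. No such cofactors were added, and dialysis removes free ones, so a substantial host contribution is unlikely. An identically purified catalytic tyrosine mutant would test this directly.

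Handling could also trap label near the plasmid or lose DNA. However, the controls undergo the same handling and put that background at 0.5%, while general losses cancel when the band is expressed as a fraction of its own lane.

The yield to report is therefore 5% minus 0.5%, or 4.5% of the input attC, which is the limiting substrate. That is 0.0045 pmol, or 4.5 fmol, of strand transfer product. Dividing by 5 pmol gives 0.0009 pmol, or 0.9 fmol, per picomole of integrase in 90 minutes. With enzyme in fiftyfold excess and its active fraction unknown, this is an endpoint yield rather than a turnover rate.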